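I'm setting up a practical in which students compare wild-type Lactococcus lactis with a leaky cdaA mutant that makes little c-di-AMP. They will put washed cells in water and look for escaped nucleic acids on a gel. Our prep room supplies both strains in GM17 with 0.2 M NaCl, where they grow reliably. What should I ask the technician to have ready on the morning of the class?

Ask for both strains in glucose-yeast extract broth without NaCl, inoculated 1:100 from your usual cultures and grown at 30°C to roughly OD600 0.5. Growth in GM17 or salt can protect the mutant through the washes, leaving students with two equally empty lanes. Order one further mutant culture in the new broth plus 0.2 M NaCl to illustrate rescue.

Rehearse once, because few mutants have been examined this way. If yours will not grow unsalted, give both strains the smallest amount of salt that lets it grow.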